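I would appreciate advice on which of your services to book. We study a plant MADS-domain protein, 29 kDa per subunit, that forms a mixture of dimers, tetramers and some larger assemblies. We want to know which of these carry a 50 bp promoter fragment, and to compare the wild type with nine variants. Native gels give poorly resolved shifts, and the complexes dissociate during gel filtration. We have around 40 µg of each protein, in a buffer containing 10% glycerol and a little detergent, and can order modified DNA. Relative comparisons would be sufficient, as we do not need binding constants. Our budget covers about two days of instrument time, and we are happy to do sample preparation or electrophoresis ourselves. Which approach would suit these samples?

We suggest booking the fluorescence gel scanner to compare crosslinked complexes by SDS-PAGE, plus half a day of mass photometry to check their composition. Crosslinking stops the complexes dissociating, labelled DNA shows which assemblies carry the fragment, and each reaction needs only about 1 µg of protein.

Order the duplex with Cy5 on one strand. That may be the only modification you need: although glutaraldehyde reacts poorly with DNA, a mildly fixed oligomer such as p53 can retain a short duplex in SDS. Your protein may differ, so pilot with wild type, using 20 µl reactions containing 1 to 2 µM protein and 100 to 200 nM DNA. Bind for 30 minutes, fix with 0.01, 0.03 or 0.1% fresh glutaraldehyde for 10 minutes, and quench with 100 mM Tris. Choose the lowest dose giving clear bands. Your glycerol and detergent should be fine, but exchange any Tris for HEPES beforehand.

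Run the samples unheated on a gradient gel at 4°C, scan for Cy5, then stain with SYPRO Ruby and rescan. Include DNA-only, protein-only, unfixed and binding-site mutant controls, and keep prestained ladder away from samples because it fluoresces. Compare each band's share of the bound DNA signal in triplicate, with wild type on every gel. Take care with variants that change lysines, as they may crosslink differently.

Crosslinked species migrate anomalously, so use mass photometry on wild type and two or three informative variants. One duplex adds about 31 kDa, taking a dimer from 58 to 89 kDa and a tetramer from 116 to 147 kDa. Diluting fixed samples to 10 to 20 nM also dilutes the glycerol and detergent, but please bring your buffer for a blank.

If the pilot retains too little DNA, add an amino modification close to, but outside, the binding site for the fixative to catch. Failing that, spend the two days on sedimentation velocity analytical ultracentrifugation instead, following the dye's absorbance. It needs no fixation and tolerates exchanging complexes, but would use most of each protein for a single measurement. It is therefore worth sending us the pilot scan before you confirm the booking.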